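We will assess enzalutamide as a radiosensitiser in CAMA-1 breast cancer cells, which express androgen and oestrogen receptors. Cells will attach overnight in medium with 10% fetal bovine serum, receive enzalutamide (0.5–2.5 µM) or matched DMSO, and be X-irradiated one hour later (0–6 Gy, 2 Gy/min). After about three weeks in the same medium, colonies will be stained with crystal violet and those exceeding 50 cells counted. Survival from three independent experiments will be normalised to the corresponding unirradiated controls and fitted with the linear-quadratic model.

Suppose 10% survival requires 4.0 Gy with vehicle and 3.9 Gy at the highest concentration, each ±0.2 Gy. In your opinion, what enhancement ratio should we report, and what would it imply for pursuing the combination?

Let's divide first: 4.0 over 3.9 is 1.03, with a propagated uncertainty of roughly 0.07. What else differs between the arms? DMSO is matched, and normalising each to its own unirradiated control removes the drug's effect on plating. Slower growth might not cancel if it held irradiated colonies below 50 cells, but three weeks is generous, and that error would exaggerate sensitisation.

Could one hour of pretreatment be too short? Enzalutamide binds its receptor quickly, and we leave it present throughout repair and colony growth. To hide a useful ratio of, say, 1.2, nearly the whole effect would have to depend on changes made before irradiation. That is possible, but nothing here suggests it.

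Both arms also share serum containing little androgen and some oestrogen. That keeps the comparison fair, although our conclusion applies to those hormonal conditions.

We should report an enhancement ratio of 1.03 ± 0.07 at 10% survival, meaning no detectable radiosensitisation at up to 2.5 µM. A ratio of 1.2 would need about 3.3 Gy, well below what we measured. These results give us no reason to prioritise the combination in CAMA-1 on this schedule, and show that receptor expression alone doesn't guarantee benefit.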